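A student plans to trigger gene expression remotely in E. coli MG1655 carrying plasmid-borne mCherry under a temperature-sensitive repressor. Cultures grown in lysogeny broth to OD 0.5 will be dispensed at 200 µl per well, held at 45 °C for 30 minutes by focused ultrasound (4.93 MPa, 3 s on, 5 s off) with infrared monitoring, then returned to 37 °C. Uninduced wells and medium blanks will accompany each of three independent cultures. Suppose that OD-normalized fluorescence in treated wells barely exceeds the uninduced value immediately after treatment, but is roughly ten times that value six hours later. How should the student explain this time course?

A temperature-sensitive repressor binds its operator and blocks transcription at permissive temperatures. Absorbed ultrasound warms the culture, and at 45 °C the repressor loses its ability to bind, allowing transcription of mCherry. Fluorescence appears several steps later. The message must be translated, the protein must fold, and its chromophore must form through oxygen-dependent reactions. For mCherry, maturation has a half-time of roughly tens of minutes, and can be slower in a poorly aerated well.

At the end of a 30-minute treatment, most of the new protein is therefore only minutes old and still dark. The cells are also under heat stress, which limits productive protein synthesis. A reading barely above the uninduced value is expected even if the promoter has switched on fully.

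Back at 37 °C, the cells recover, remaining transcripts are translated, and expression continues until enough functional repressor has refolded or been made to shut it down. Meanwhile, the accumulated protein matures. Because mCherry is stable, it remains detectable for hours after transcription stops, declining per cell mainly through dilution by growth.

Could normalization create the rise if heating slows growth and lowers the OD? Fewer cells would also give less total fluorescence, so a lower OD does not itself inflate the ratio. Slower growth can modestly raise leaky reporter levels per cell, but cultures starting at OD 0.5 have only a few doublings left, making this a poor explanation for a tenfold difference. The blanks account for broth fluorescence, and the uninduced wells account for basal expression over the same six hours.

The student should explain the result as **successful heat induction followed by the normal delay for mCherry synthesis and maturation**. The six-hour signal records protein accumulated during and after the pulse, and does not require the promoter to have stayed on throughout.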